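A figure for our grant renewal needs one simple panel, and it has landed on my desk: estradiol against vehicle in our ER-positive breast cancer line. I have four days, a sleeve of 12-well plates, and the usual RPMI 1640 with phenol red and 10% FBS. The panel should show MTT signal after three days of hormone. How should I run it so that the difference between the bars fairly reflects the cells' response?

My first thought is to dose once and leave the plates alone, but that can give a small response or none. These cells release something into their medium that raises baseline growth and reduces the extra growth from estradiol. I could easily blame flat bars on saturation by estrogen in the serum, when the same cells can respond in that serum if the medium is replaced daily. Topping up the hormone or raising the dose does not help in unchanged medium. The old medium has to come off.

So my week looks like this:

1. On Monday I seed about 10,000 cells/mL in the usual medium, with parallel wells for MTT and counting. Sparse seeding helps, but alone it can leave a slight response that fades.
2. On Tuesday I remove all the medium and add fresh medium with about 1.1 nM estradiol or matched vehicle.
3. On Wednesday and Thursday I completely replace both medium and treatment in every well. This is the step that matters most.
4. On Friday I read MTT and count the parallel wells, since MTT measures metabolism and I am making a claim about growth.
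5. For each readout, I divide the estradiol mean by the mean of vehicle wells changed on the same schedule. Replacement slows control growth, so undisturbed wells would be the wrong denominator.

If the bars still come out flat, I will count cells after three days of vehicle or estradiol in unchanged medium, daily replaced medium, and phenol red-free medium with stripped serum. That last condition should give a large response. I keep replacement if it helps, switch to stripped serum if only that works, and check ER status and the estradiol stock if neither does.

For the grant panel, I am booking the hood for complete changes on Tuesday, Wednesday and Thursday.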